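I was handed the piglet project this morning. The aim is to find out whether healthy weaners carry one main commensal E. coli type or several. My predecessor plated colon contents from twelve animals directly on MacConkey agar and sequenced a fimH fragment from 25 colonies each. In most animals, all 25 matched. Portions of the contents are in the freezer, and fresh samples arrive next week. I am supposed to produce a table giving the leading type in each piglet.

My first thought is to cap other types at 1 − 0.05^(1/25), about 11%. But that describes only the colonies someone could pick. With Campylobacter from chicken caeca, dozens of identical picks can miss a co-dominant type on the same plate, or all come from a minority. That evidence is narrow, and I do not know whether E. coli on MacConkey behaves similarly. Extra picks cannot tell me, so I need a measurement that bypasses picking.

1. I will mix each fresh sample, freeze part and plate part. After taking 25 colonies, I will collect everything on the agar, including the crowded areas.
2. I will extract DNA from these sweeps and, with bead beating, from both old and new frozen contents. I will start with a tenfold dilution against inhibitors.
3. I will amplify the fimH fragment in triplicate with a proofreading polymerase and sequence deeply, including blanks and a known mixture of isolates.
4. I will resolve exact variants without forcing one length, then drop chimeras, sequences with stop codons and variants with ten or fewer reads overall. Rare survivors could be errors or barcode cross-talk.
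5. I will check that rarefaction curves flatten and subsample to a common depth.
6. I will compare contents with sweeps using Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). The contents will supply abundances for my table, while the sweeps will show what is culturable.
7. For any type the picks missed, I will compute (1 − p)^25 from its read frequency p. A tiny probability would point to systematic disagreement.

I must note that PCR can skew proportions, that strains can share a fimH allele and that strains lacking the gene will be invisible. Until the reads arrive, the matching animals get the entry "one type detected among 25 colonies; other abundant types not excluded", and the column for the leading type stays empty.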